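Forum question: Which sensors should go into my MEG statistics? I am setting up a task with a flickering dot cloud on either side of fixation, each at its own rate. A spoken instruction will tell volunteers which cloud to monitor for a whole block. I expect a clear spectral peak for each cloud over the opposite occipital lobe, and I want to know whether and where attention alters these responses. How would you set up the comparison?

Best answer: Use the whole array. Keeping only the sensors with the biggest response assumes that attention acts there, and choosing them from pooled conditions makes the same assumption.

That assumption is known to fail in EEG scalp current density with steady lower-field flicker at 10 Hz on the left and 12 Hz on the right. The responses peak contralaterally, but the attention increase turns up ipsilaterally. Your MEG effect need not lie on that side, so treat displacement as a risk to check.

For each volunteer and flicker rate, compute evoked power and inter-trial coherence at every sensor, handling different sensor types separately. Subtract the blocks in which that cloud was ignored from those in which it was monitored. Define neighbours from your helmet layout, then submit the differences to a two-tailed cluster-based permutation test. A thousand permutations is workable.

Show the attended, unattended and difference maps in one figure. Use the strongest sensors to describe the flicker response, and base your attention claim on the full-array test.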